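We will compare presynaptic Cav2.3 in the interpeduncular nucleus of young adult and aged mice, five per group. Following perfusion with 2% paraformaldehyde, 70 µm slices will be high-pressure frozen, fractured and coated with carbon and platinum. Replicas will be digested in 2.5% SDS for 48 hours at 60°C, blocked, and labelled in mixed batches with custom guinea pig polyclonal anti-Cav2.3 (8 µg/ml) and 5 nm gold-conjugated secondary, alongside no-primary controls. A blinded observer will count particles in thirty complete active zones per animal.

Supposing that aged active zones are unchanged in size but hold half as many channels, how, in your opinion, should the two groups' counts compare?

Let's start with what a gold particle represents. Only a fraction of channels end up in the replica with an accessible epitope and acquire a label. Our count is therefore channel number times labelling efficiency, plus background. Since SDS removes most of the overlying tissue and both ages are labelled together, efficiency should be similar and cancel in the ratio.

Background would not cancel, so we should ask whether the polyclonal binds other proteins or the replica itself. Our no-primary controls test only the secondary. If background made up 10% of the young count, a true halving would read as 0.55. Even to push that to 0.75, background would have to equal the young animals' specific signal. That is unlikely here, because Cav2.3 is exceptionally abundant in habenular terminals in this nucleus, and general stickiness on blocked replicas is usually sparse. We can gauge it on neighbouring extracellular faces, assuming a cytoplasmic epitope, while knockout tissue would be the direct test of cross-reactivity.

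We might also wonder whether antibodies crowd each other in young active zones, compressing the difference. With small gold particles and only partial labelling, some interference within tight clusters is possible, but it is unlikely to conceal a twofold change.

We should therefore expect aged mice to show about half as many particles per active zone and, since area is unchanged, about half the particle density. Background may lift the ratio slightly above 0.5. The counts measure relative abundance, without giving absolute channel numbers.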